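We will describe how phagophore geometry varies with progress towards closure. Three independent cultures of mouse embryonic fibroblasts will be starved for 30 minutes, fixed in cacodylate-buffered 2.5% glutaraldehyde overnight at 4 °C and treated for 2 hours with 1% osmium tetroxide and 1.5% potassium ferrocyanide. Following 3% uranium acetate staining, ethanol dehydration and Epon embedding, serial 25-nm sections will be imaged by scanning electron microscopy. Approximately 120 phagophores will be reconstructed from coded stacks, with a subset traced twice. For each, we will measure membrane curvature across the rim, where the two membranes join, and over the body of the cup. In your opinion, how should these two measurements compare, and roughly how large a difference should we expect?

I picture a flattened sac bent into a cup. At the rim, the membrane makes a hairpin turn across a sheet roughly 20–30 nm thick, giving a radius of about 10–15 nm. Over the body, the radius is roughly 250–500 nm.

Could fixation manufacture that contrast? Glutaraldehyde and dehydration can wrinkle the cup or change the membrane spacing, and osmium with ferrocyanide won't undo that. But erasing the difference would require the rim to swell to hundreds of nanometres. Even a twofold distortion leaves it intact, although I would be cautious about subtle trends between stages.

I also wonder about the 25-nm sections, which are as thick as the hairpin itself. Smoothing across them would blunt the rim and understate its curvature, so I would measure where sections cut it squarely, using pixels of a few nanometres.

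I expect the rim to be far more sharply curved, at roughly 0.07–0.1 per nm against 0.002–0.004 per nm over the body. That is roughly 20- to 50-fold, or about half that if expressed as mean curvature. The contrast should persist towards closure, narrowing somewhat as the body bends more tightly or if the rim is swollen.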